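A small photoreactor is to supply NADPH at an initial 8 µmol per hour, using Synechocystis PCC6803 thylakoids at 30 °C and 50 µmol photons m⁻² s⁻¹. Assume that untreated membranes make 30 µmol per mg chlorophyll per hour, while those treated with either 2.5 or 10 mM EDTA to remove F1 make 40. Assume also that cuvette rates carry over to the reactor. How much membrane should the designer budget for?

Question 1. Why is 8 ÷ 40 = 0.2 mg chlorophyll a wasteful budget?

It treats the plateau as full capacity. Membranes stripped with 10 mM EDTA are held back by having lost nearly all their phycobilisomes, the antennae that gather light. Replacing these raises the rate about twofold, to roughly what unstripped membranes achieve with restored antennae and the uncoupler FCCP.

Question 2. What should the budget be instead?

The planning rate becomes about 80 µmol per mg per hour, so the reactor needs about 8 ÷ 80 = 0.1 mg chlorophyll. That halves the membrane requirement and gives 20 mL at 5 µg/mL.

Question 3. What else must be prepared, and how is it used?

Every 5 µg chlorophyll needs purified phycobilisomes containing 18 µg phycocyanin and 9 µg allophycocyanin, making 360 µg and 180 µg in total. Strip at 10 mM, wash, and mix with the antennae in 20 mL. Allow 20 minutes in darkness at room temperature, collect the membranes by centrifugation, and set the final reactor loading from their reconstituted rate.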